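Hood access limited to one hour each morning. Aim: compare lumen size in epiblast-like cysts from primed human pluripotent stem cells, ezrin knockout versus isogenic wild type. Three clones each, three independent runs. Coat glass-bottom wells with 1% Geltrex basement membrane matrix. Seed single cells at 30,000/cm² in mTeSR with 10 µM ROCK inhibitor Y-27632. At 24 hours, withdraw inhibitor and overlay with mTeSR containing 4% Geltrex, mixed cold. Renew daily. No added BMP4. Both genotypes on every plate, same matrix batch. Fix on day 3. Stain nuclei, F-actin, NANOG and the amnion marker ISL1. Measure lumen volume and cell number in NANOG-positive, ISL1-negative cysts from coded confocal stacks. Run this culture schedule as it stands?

The component most likely to interfere with this comparison is Y-27632. Besides keeping single cells alive, it relaxes actomyosin and can reduce phosphorylation of ezrin and its relatives, so it could mask a difference between genotypes. However, it is a reversible inhibitor and is withdrawn when the overlay goes on. That leaves about 48 hours of lumen growth without it, and the readout is final size rather than the timing of initiation.

Geltrex also does more than supply a polarity cue, since it carries growth factors and sets the mechanical environment. Primed cells in soft matrix can become amnion-like without added BMP4, which would change lumen shape through cell fate. Here, though, the 1% coat is a thin film on rigid glass, mTeSR supplies FGF2 and TGFβ to support pluripotency, and the culture ends early. Any cysts that do convert should be identified by NANOG and ISL1. Excluding them could bias the comparison if the knockout altered fate, but the planned stains would reveal that imbalance too.

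The 4% overlay is too dilute to form a firm embedding gel, but it only needs to deposit matrix around the cells. Mixing it cold prevents premature gelling, and any brief cooling is shared by both genotypes on each plate, as is the matrix batch. Daily renewal suits mTeSR, so seeding, overlay and feeding fall on successive mornings, with no step requiring a second hood visit.

Seeding density influences how many cells join each cyst, and ezrin loss could alter adhesion or survival. A smaller lumen might therefore simply reflect a smaller cyst. Counting cells in the same stacks allows lumens to be compared at similar cell numbers. Three clones per genotype and three runs guard against clonal and day effects, while coding protects the measurements from observer bias.

None of these concerns leaves a gap that a change of schedule would close. I recommend running it as it stands.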